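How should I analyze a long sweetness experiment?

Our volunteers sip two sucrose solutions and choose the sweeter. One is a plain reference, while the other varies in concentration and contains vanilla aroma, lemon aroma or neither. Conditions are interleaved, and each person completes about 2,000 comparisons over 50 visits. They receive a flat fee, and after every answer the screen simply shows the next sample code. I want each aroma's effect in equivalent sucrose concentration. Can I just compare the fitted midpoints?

Yes, the ordinary comparison suits your design.

Long experiments run into trouble when rewards or correctness feedback follow the physical stimulus. Errors then pile up on one side in each context, and subjects learn criteria that offset the illusion, even if ambiguous trials pay randomly. In that setting, you would estimate each context's perceptual shift during the session, separately from shared decision bias, and put the reward boundary there.

Your tasters get the same fee whatever they answer and are never told which cup held more sugar. Nothing teaches them to compensate, and there is no reward boundary to move.

For each person, fit the probability of choosing the variable sample against its concentration, using a cumulative normal with a lapse rate and a separate midpoint and slope for each condition. Subtract each aroma's midpoint from the unscented midpoint, which removes any response bias common to both. A positive difference means that the aroma stands in for that much sucrose. Keep serving order balanced, and obtain confidence intervals by resampling whole visits.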